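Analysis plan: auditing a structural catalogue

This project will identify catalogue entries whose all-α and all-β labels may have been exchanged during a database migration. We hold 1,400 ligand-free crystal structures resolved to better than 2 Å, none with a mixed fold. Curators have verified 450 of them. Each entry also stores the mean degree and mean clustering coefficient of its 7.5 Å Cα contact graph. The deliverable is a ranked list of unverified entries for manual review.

The ranking depends on descriptors that distinguish the classes, so we will first recalibrate the contact distance. The stored values are unsuitable because both folds are rich in triangles at 7.5 Å. The resulting overlap would bury real errors among false alarms.

Graphs for verified entries will be regenerated across 5.0–8.5 Å, with backbone neighbours included and 0.1 Å spacing below 6 Å. We anticipate separation near 5.5 Å and its loss by 5.0 Å, where few non-backbone links remain.

Each graph will supply k = 2E/N, for E edges and N residues, and C, the average of 2t/[d(d−1)], for a residue with d neighbours sharing t edges. Logistic regressions on k and C will be compared across distances using training families only. We will document the workable range and estimate both class error rates on withheld families.

The frozen model will then rank unverified entries by the probability it assigns to the opposite label. Even a good cutoff may misclassify around a tenth of helical proteins, possibly more, so curators will confirm every correction.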